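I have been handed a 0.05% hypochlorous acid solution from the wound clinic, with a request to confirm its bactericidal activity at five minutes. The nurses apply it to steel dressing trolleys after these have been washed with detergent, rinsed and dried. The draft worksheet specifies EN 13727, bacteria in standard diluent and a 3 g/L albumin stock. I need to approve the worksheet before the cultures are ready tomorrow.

Dilute chlorine from a wound clinic makes me ask what the liquid will meet in use. If it were going into wounds, I would distrust albumin alone. Exudate carries protein breakdown products that probably consume chlorine more readily, so the clean load can make a rinse look several logs too good. For that purpose I would suspend the cells in peptone broth and keep the albumin low.

But this solution goes onto washed, rinsed, dried steel. There is no exudate to imitate, and previously cleaned surfaces are what the clean condition is meant to represent. Adding broth could fail the product against a challenge outside its intended use.

I will approve the worksheet as written. One volume of suspension in standard diluent goes into one volume of albumin stock, followed two minutes later by eight volumes of product, leaving 0.3 g/L albumin. At five minutes I will neutralize and plate, with the normal controls, and look for the required 5 log10 reduction. My report will state activity in suspension under clean conditions.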